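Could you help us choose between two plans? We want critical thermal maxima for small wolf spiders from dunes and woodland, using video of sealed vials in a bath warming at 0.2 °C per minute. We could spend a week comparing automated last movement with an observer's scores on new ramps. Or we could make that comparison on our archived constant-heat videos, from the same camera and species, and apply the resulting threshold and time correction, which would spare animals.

Your second plan measures an error under one set of conditions and removes it under another. That works only if the error keeps its sign and size. A last-detection time is pulled earlier by signals too weak to register and later by noise mistaken for signal, so even the sign can change.

In flies, software can call constant-heat knockdown much too soon and still overestimate the thermal maximum when its threshold is transferred to a ramp. False detections after coma are probably responsible. This comes from one apparatus, and I can only suspect it in spiders. But if your archive told you to add ten minutes, you would add 2 °C to values that might already be too high, overstating the heat that both groups can bear.

Spend the week on ramps, because each assay type needs its own check. Run empty vials or dead spiders from the starting temperature to the final one, and set the noise threshold from those. Review the video wherever an endpoint comes long after activity has collapsed. Have the observer score a subset from each habitat, then test whether automated minus manual values differ from zero or between habitats. Keep the archive's correction for constant-heat work alone.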